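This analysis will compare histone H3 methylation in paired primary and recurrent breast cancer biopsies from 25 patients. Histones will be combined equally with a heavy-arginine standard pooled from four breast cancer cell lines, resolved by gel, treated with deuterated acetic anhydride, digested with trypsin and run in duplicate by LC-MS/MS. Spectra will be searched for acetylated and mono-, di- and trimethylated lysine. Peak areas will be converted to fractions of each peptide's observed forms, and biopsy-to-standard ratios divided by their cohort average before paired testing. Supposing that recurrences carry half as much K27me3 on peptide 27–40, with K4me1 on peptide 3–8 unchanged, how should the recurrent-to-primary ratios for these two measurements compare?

The recurrent-to-primary ratio should be about 0.5 for K27me3 and about 1 for K4me1, or −1 and 0 on a log2 scale.

The successive normalizations might seem able to flatten the difference, but for each mark, both biopsies are divided by the same standard value and the same cohort average, so these cancel within a pair. Fractions are calculated separately for each peptide, so losing K27me3 raises the shares of other forms of 27–40 while leaving 3–8 untouched. Chemical acetylation restricts trypsin to cutting after arginine, giving both peptides a heavy counterpart. We will therefore read this pattern as a halving of relative K27me3 abundance at recurrence, with K4me1 preserved.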